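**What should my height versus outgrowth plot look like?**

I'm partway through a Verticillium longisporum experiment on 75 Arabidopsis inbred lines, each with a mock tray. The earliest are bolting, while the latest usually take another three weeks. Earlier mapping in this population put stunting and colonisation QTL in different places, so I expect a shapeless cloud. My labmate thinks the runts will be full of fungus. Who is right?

Possibly neither of you. With that spread in timing, both traits can correlate with development, and hence with each other, despite separate QTL. Slow lines can lose more height yet be less colonised. My tentative bet is a loose upward trend, around r = 0.3, with your best-looking lines carrying more fungus. Here is how to find out.

1. Record days to maturity (D) in the mock trays. Inoculated plants give distorted dates because infection speeds up slow lines more.

2. Divide each line's mean inoculated height by its mean mock height (H), so natural dwarfs don't count as sick.

3. Score colonisation (C) as each line reaches first fruit maturity. Shoot invasion starts around flowering, so a single harvest date would mix stages. The percentage of plated tips yielding fungus is better for light colonisation, and qPCR is better for heavy colonisation.

4. Multiply r(H,D) by r(C,D). This is the step you both skipped, and it gives the correlation expected from development alone. If both are negative, the prediction is positive.

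5. See what is left using [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], resampling lines with replacement for an interval. If this partial correlation is near zero, timing could account for the trend, though that doesn't prove cause.

6. Run it again in another season with shared reference lines, and analyse each run separately. Stunting ranks can flip even when colonisation ranks hold.

7. Map and select each trait on its own, and compare its loci with those for D. Any overlap could be linkage or pleiotropy. If H gives no repeatable loci, map inoculated height with genetic dwarfs removed, and check that those loci don't appear in mocks.

My bet rests on thin evidence that may not carry over to your cross or isolate, and the trend may be weaker with qPCR. Let your own step 4 settle the direction.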